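Class I peptide-MHC (pMHC) on its own makes vesicles stick together and accumulates where they touch, with no T cell receptor present. This happens with refolded, dye-labeled, His-tagged mouse and human complexes on Ni-NTA giant vesicles. Commercial PD-L1 does it too. If you read enrichment between protein-coated membranes as proof of receptor binding, you risk crediting the receptor with a contact that the ligand made alone. Be alert whenever two surfaces carrying the same protein can touch, even if that protein is not known to bind itself.

Self-binding is not a general result of tagging and labeling. CD2, CD58, CTLA-4, CD80, PD-1, B7-H6, CD47 and SIRPα show no clear self-binding when anchored the same way, so a clean control with one protein does not clear another.

The cause is unknown. One possible explanation is that membranes concentrate and align the protein, letting weak interactions cooperate. Alternatively, a partly unfolded or aggregated fraction could bridge the vesicles.

Before attributing enrichment to a receptor, image vesicles carrying only your ligand at its working loading, with a lipid dye, alongside CD58 alone as a negative control and CD2 vesicles mixed with CD58 vesicles as a positive control. Divide the contact intensity by the sum of the two vesicles' free-membrane intensities, so that simple overlap gives 1. A ligand that exceeds both CD58 alone and the lipid dye is self-binding.

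Mark ligand and receptor vesicles differently, using a lipid dye if a protein cannot be labeled, so that you can tell which kind of contact you are scoring.

Self-binding pMHC can still support specific recognition. T cells can distinguish self-binding complexes that differ about threefold in receptor affinity, with the stronger one giving more enrichment and more recruitment of the signaling kinase ZAP70. Comparing a weaker peptide on the same MHC is therefore a workable way to confirm recognition at T cell contacts. Use these two readouts rather than the mere presence of calcium flashes, which a weaker peptide can also trigger.

Do not assume that unlabeled protein, class II MHC, other anchors or sparse coats either share the behavior or escape it. Run the ligand-only control for each, and for any new protein.

If your ligand does not self-bind, proceed. If it does, count only contacts with separately marked receptor vesicles or cells, and compare them with a receptor-free partner or, for T cells, a weaker peptide. Use the batch if enrichment clearly exceeds that control.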